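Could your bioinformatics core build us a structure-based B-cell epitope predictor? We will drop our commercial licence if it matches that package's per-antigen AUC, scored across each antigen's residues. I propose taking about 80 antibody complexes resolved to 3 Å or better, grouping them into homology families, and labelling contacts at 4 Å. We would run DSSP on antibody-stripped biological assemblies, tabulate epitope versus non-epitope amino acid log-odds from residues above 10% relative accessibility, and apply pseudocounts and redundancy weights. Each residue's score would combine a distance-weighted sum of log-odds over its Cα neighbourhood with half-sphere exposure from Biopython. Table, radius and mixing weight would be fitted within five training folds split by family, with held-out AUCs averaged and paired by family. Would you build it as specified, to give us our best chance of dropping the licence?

What matters for the licence is how well you rank all of an antigen's residues, so I checked each step against that measure. Stripping the antibody prevents its footprint from leaking into the exposure values, while keeping biological assemblies stops subunit interfaces from looking accessible. Splitting by family and fitting within training folds controls leakage from homologues. Eighty complexes is modest, but reasonable for twenty smoothed log-odds and two further parameters.

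The 10% accessibility filter has a less obvious effect. It makes the table describe what distinguishes epitopes from other surface, and in doing so removes the information about which amino acids tend to be buried. Your AUC includes buried residues, nearly all of which are negatives, so that information earns real credit. A table built from all residues should penalise leucine, valine and isoleucine and favour exposed types such as lysine and asparagine. A surface-only table may score hydrophobic residues neutrally and aromatic ones favourably, because they make good contacts when exposed. Summing those values over a crowded Cα neighbourhood could then lift core residues above true epitope residues.

Half-sphere exposure will recover some of the lost signal, and could recover most of it. However, it is an imperfect measure of burial, and one mixing weight cannot restore differences between individual amino acids. The filter would be well matched to an AUC restricted to surface residues, but that is not the comparison deciding your licence.

I would build it with one change: tabulate the log-odds from all residues by default, keeping the 10% cutoff only as an alternative selected within the training folds. I am moderately confident that fixing the filter in advance risks giving away AUC, though the loss may be small. Even a small loss could decide a close comparison, and matching the commercial package remains uncertain with either table.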